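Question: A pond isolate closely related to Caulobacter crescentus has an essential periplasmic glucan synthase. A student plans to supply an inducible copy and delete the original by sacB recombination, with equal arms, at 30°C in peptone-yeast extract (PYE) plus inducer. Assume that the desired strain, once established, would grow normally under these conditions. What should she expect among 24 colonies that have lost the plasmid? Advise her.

Model answer: The assumption describes maintaining a strain, whereas the yield depends on creating it. Transformation and selection impose extra stresses, which can expose a weakness in an artificially controlled protective function.

Glucans guard the envelope against low osmolarity, and PYE is low in solutes. She may therefore find far fewer than the twelve deletions predicted by arm length, perhaps none, and wrongly doubt her complementation.

This is uncertain for a new isolate, but C. crescentus OpgH depletion strains can fail in just this way, probably through osmotic stress, and should be built in M2G minimal medium with inducer. She should run a parallel construction entirely in induced M2G, allowing three to five days per plating, and examine 24 of those colonies before enlarging the PYE screen.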